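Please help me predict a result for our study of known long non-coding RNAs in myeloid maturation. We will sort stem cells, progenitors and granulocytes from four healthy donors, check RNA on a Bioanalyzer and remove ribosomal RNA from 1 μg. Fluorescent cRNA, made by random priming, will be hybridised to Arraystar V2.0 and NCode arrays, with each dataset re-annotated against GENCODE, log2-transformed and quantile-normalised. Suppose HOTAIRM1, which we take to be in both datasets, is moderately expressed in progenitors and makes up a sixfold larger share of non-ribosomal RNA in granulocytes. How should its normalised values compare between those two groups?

I'll start with what the handling does to this RNA. Antibodies, sheath fluid and sorting can stress granulocytes, and lysis releases their granule nucleases onto a small amount of RNA. Degradation would have to remove over four-fifths of the HOTAIRM1 signal, relative to other transcripts, to erase the rise. Damage on that scale should show on the Bioanalyzer, and random priming tolerates modest fragmentation.

The depletion probes could remove some unintended RNA, while priming, amplification and dye incorporation all favour certain sequences. But I am comparing the same transcript on the same probe, so these biases should largely cancel. The array surface adds background and some cross-hybridisation, which shrink ratios, although a moderately expressed transcript should start above background with room to rise before saturation.

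I also wonder whether fixed probes miss too many non-coding RNAs compared with sequencing. That would limit a discovery catalogue, but HOTAIRM1 is taken to be in both re-annotated datasets, and the absence of other transcripts does not alter its hybridisation.

That leaves quantile normalisation, which forces the rather specialised granulocyte transcriptome onto the same distribution as the others. This can alter the size of a difference, but it preserves rank within each sample. To cancel this one, the bulk of comparably expressed transcripts would also need to rise about sixfold in share, which is implausible. The low RNA content per granulocyte does not matter either, because the increase is already stated as a share of the material being labelled.

I therefore expect HOTAIRM1 to be clearly higher in granulocytes than in progenitors on both platforms. Sixfold corresponds to about 2.6 log2 units, and with array compression my rough estimate is an observed difference of 1.5 to 2.5. Arraystar and NCode should agree in direction, though their absolute values and exact fold changes will differ.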